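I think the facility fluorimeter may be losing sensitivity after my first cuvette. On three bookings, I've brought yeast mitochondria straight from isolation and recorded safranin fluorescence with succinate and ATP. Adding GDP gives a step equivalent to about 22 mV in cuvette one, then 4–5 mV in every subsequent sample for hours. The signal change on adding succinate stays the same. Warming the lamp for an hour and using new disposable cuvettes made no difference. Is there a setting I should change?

No, leave the settings alone. A loss of sensitivity would shrink the succinate response too. My best bet is the mitochondria: freshly isolated yeast preps can give one large GDP response, then a much smaller one that holds for hours. Nucleoside diphosphate kinase converts GDP and ATP into GTP and ADP, and phosphorylating that ADP lowers the potential. Why the first step is larger is uncertain, but the drop alone doesn't mean a failed prep.

Next comes carryover of GDP or an inhibitor on a reused stir bar or syringe. Less likely, your nucleotides are deteriorating after thawing, so use neutralized, single-use aliquots kept on ice.

At your next booking, run one sample immediately and others at 15, 30 and 60 minutes, each with a clean stir bar, new tips and fresh aliquots. Keep protein, safranin, magnesium and phosphate constant. If the response now holds, reintroduce the old items singly to find the culprit. If it still drops, leave the next prep on ice for an hour before starting. A small step in that first cuvette points to time since isolation.

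To check that the small step reflects phosphorylation, confirm that oligomycin abolishes it. Do this last to avoid carryover.

If the pattern persists, report the first GDP cuvette separately, and compare treatments only once two consecutive controls agree. To study the large response itself, use one first cuvette per prep at a fixed time after isolation, and confirm it with an oxygen electrode.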